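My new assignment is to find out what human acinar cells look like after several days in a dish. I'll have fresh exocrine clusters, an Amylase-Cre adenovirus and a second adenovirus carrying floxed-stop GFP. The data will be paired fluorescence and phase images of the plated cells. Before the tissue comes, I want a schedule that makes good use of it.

Only green cells will tell me anything about origin, so the labelled fraction is my priority. That settles the first night's temperature. These clusters end up with more GFP-positive cells after overnight exposure at 4°C than at 37°C, as long as warm plating follows. Using the incubator by reflex would waste traceable cells.

I need 100 infectious units of each virus per cell, plus a portion with reporter alone. If that portion lights up, I must solve the leak before tracing anything.

Could I let them float for a few days afterwards? The overnight benefit isn't established for cells left in suspension, so I'll seed immediately after washing. Could I keep them chilled to hold their acinar character? Then I'd have almost no GFP to photograph. I should expect duct-like cells once they're warm, with somewhat fewer than a third labelled.

A good yield won't show that cold delayed promoter silencing, since improved delivery could look the same. My schedule is one night at 4°C, a morning wash and plating, and imaging after five days at 37°C.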